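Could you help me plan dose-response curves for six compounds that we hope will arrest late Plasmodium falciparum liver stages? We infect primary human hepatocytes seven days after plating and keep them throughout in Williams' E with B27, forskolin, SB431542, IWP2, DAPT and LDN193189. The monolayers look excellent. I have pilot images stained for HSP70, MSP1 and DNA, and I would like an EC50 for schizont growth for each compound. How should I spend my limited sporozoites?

Your medium contains the full five-compound maintenance cocktail, which keeps hepatocytes differentiated but probably gives fewer, smaller schizonts than B27 alone. Stunted controls would leave little growth for your drugs to inhibit. Three of the ingredients help separately, but that does not carry over to the mixture, so spend your first sporozoites on the medium.

Using one donor and sporozoite batch, compare serum-free Williams' E plus B27, that base with 0.5 µM IWP2, and your present recipe. IWP2 suits your endpoint because it increases size, DNA content and MSP1. If numbers are limiting, also try 10 µM SB431542 alone. Feed daily from the day after plating, resuming after the three-hour inoculation.

On days five and seven, count parasites and host nuclei, and measure about 100 schizonts per well. Compare median areas across at least three independent experiments. Retain the cocktail only if it beats both the base and the best single additive.

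Then run your dilution series in the winner, with matching vehicle controls. Additives might affect parasites directly, so confirm important EC50 values in the base.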